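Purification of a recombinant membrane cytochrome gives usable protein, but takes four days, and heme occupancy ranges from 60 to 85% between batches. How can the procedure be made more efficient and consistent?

I'd aim for a two-day purification with one affinity step, and tackle occupancy during expression, since incomplete heme loading is the likeliest source of variation. I'm assuming a tagged b-type cytochrome made in E. coli.

First, compare the heme-to-protein ratio after each column in one run. If it starts low and stays level, work on expression or extraction. If it falls, purification is stripping heme.

- For better loading, add 0.5 mM 5-aminolevulinic acid and about 50 µM iron at induction, and induce gently at 18 to 25°C so heme synthesis keeps up. Fix the induction density, flask fill and harvest time. A c-type cytochrome also needs the ccm genes coexpressed.
- To save time, make one large membrane batch and store aliquots at minus 80°C, which also removes culture variation between preps.
- On day one, solubilize for an hour in 1% DDM at 4°C, clarify, run the affinity column in 0.03% DDM and desalt immediately. On day two, run gel filtration, measure and freeze. Drop overnight dialysis, and skip tag cleavage unless the tag interferes.
- If heme is being lost, shorten washes, include 10% glycerol and try LMNG or added lipid. A Strep tag is worth the cloning if imidazole proves responsible.

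If occupancy still varies, titrate fresh hemin into a small sample until the native Soret stops growing, then treat the batch at that ratio before gel filtration. This only suits noncovalently bound heme. Excess hemin sticks in micelles and can mimic full loading, so confirm that the reduced alpha band stays sharp and activity per milligram rises.

Before changing much, measure one batch in triplicate by pyridine hemochrome and BCA, since some of your spread may come from the assays or differences in purity. Once calibrated, the Soret to A280 ratio in a fixed redox state makes a quick routine check. Run the short protocol alongside the old one on the same membranes before switching.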